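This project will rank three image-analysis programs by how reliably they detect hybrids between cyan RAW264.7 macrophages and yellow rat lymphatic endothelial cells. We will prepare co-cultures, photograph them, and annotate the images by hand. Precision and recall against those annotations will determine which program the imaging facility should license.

The supply of double-positive cells depends heavily on the medium. In one rat line, and possibly others, they make up around 30% of endothelial cells without serum but under 2% in 10% FBS, leaving few examples for estimating recall.

Benchmark cultures will settle overnight in 5% FBS, then be washed into serum-free, low-glucose DMEM with 1% BSA for five days. Counts per well against serum controls will show whether candidates really increase. Because engulfment can also combine colors, we will rank the programs against cells with multiple intact nuclei and both labels throughout one cytoplasm.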